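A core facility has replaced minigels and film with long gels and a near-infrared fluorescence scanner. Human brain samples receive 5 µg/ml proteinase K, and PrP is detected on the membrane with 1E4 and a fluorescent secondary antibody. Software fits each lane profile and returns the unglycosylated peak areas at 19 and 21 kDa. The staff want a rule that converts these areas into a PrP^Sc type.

Let A19(c) and A21(c) be the areas at enzyme concentration c. The obvious score is

F(c) = A19(c) / [A19(c) + A21(c)],

with values near one meaning type 2. However,

A19(c) = R(c) + W(c),

where R is resistant type 2 core and W is weakly resistant material detected by 1E4. At 5–10 µg/ml, type 1 or protease-sensitive abnormal PrP can supply W. Hence F(5) can be high when R is zero, and it determines no type. Finer resolution cannot help, since both terms contribute at the same position.

W fades above about 25 µg/ml while R persists, which gives the rule. Measure equal aliquots at c = 0, 5, 10, 25, 50 and 100, each digested for an hour at 37 °C. Keep the doses, typically 50 and 100, where type 1 and type 2 controls peak correctly and non-CJD tissue is at background. There, a lone 21 kDa peak supports type 1, a lone 19 kDa peak confirmed with 3F4 supports type 2, and two persistent peaks suggest a mixture. If both vanish, F is undefined and no type is assigned.

Evidence about W is sparse, so locate its disappearance by plotting A19 against c for your type 1 control.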